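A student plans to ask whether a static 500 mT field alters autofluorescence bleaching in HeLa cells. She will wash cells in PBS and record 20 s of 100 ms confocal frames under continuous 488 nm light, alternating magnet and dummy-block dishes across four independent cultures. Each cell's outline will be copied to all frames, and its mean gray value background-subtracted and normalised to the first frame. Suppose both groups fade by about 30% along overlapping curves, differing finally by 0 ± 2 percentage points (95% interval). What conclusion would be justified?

Under 488 nm light, HeLa autofluorescence comes largely from flavins, and it fades as they are converted to non-fluorescent forms. Subtracting background and dividing by the first frame gives the fraction of each cell's signal remaining, so bright and dim cells can be compared. A field that changed the net bleaching rate would separate the two groups' curves.

Could using mean gray value instead of summed intensity hide such a separation? The sum is the mean multiplied by the number of pixels in the outline, so the curves could differ in shape only if that number changed over time. Here the same outline is copied to every frame, and its area cancels on normalisation. A 1,000-pixel cell whose corrected mean falls from 100 to 70 has a sum that falls from 100,000 to 70,000, which is a 30% loss either way.

The justified conclusion is that the static 500 mT field had no detectable effect on autofluorescence bleaching in HeLa cells in PBS over 20 s of this illumination. Alternating magnet and dummy dishes across four independent cultures makes the comparison fair, and the overlapping curves show agreement throughout the recording. The interval also sets a useful limit: any difference in final fading is unlikely to exceed about 2 percentage points in either direction, or roughly 7% of the bleaching observed.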